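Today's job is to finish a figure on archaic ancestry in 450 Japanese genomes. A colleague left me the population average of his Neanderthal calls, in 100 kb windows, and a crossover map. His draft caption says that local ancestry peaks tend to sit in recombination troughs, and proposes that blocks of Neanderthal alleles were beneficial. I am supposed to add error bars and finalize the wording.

Error bars won't settle this. Recombination troughs hold longer, more detectable tracts, so his caller and posterior cutoff could have created that negative relationship. Also, maps of sparse, ancient ancestry typically match poorly around 100 kb and need several megabases to match well.

I need additional callers, each with mean posteriors and several cutoffs. I'll take maximal overlap Haar wavelet coefficients and correlate them at each scale, first between maps, then against recombination. Real benefit remains possible, but if the sign depends on the calling, the claim goes.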